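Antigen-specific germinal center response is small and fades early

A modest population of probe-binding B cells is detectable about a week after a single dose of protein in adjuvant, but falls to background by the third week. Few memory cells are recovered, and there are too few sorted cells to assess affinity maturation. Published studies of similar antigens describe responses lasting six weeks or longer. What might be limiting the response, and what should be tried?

The likeliest limit is antigen supply. A single bolus of soluble protein clears quickly and deposits little on follicular dendritic cells, so germinal centers start but are not sustained, especially with a mild adjuvant. Check whether the published studies used particles, stronger adjuvants or repeated dosing.

To separate the causes, count total germinal center B cells, probe-binding cells and Tfh cells in draining nodes at days 7, 14 and 21.

1. If the whole response collapses, improve delivery and adjuvant. In mice, try 10 to 20 µg with a saponin adjuvant such as SMNP, subcutaneously at the tail base. Splitting that total into seven escalating doses over 12 days lets early antibody trap the later antigen in follicles.
2. If germinal centers persist but probe binders disappear, competing clones may be taking over, often against tags, scaffold or degraded protein. Test serum against those components, then remove or mask them, stabilize the antigen, or display it on a nanoparticle.
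3. If Tfh cells are scarce from the start despite a good adjuvant, T cell help may be limiting, particularly with small or self-like proteins. Add PADRE or a carrier, or try another mouse strain.
4. If germinal centers persist and specific serum IgG keeps rising, the probe may be missing cells, since germinal center B cells carry little surface receptor. Titrate fresh tetramers in two colors, validate them on antibody-coated beads, and confirm that you are sampling the draining nodes.

For the next experiment, I would compare the current regimen, a saponin bolus and saponin with escalating doses, using five mice per group per time point and adding day 42. If neither helps, move to nanoparticles or mRNA-LNP, or boost at week four if you don't need a strictly primary response.

For affinity maturation, pool each animal's draining nodes at weeks three to four and also sequence some probe-negative germinal center cells. For memory, magnetically enrich probe binders from spleen and nodes before sorting.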